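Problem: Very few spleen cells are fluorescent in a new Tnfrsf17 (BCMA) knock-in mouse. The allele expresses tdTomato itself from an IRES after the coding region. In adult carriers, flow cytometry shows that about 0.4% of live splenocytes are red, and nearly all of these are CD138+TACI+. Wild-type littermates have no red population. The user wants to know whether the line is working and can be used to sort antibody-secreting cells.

Check what produces the fluorescence. If it depends on constitutive Cre, past expression counts, and the gene needs checking at each embryonic stage through early post-implantation development. Tnfrsf17 is briefly active in 4- to 8-cell embryos, and BCMA-Cre marks the whole mouse.

Here the locus makes tdTomato directly, so any embryonic protein disappeared long ago and the signal reflects recent expression. A CD138+TACI+ population below 1% of spleen is what this line should give. Set the gate against wild-type littermates and sort as planned.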